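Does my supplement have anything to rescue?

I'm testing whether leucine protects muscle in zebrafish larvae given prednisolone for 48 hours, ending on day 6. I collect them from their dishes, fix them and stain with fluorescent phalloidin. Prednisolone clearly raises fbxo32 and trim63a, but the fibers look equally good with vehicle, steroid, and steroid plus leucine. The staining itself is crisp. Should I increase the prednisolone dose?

Keep the dose for now and change what happens just before fixation. Your qPCR says the steroid is acting, but larvae lounging in a dish may never pull hard enough to break weakened fibers.

When exposure finishes, give them an hour in medium at 39 °C to stimulate swimming. **They have to be awake, so save the tricaine for afterward.** Then note any deaths, anesthetize, fix right away, and count curled, detached fibers without knowing the groups.

This approach rests on limited evidence with dexamethasone, so try it on a spare clutch first. You want modest tearing with prednisolone and hardly any with vehicle. Use less time if fish die or everything tears.

For the real comparison, add a leucine-only group and keep a matching set of all groups at 28.5 °C. Use at least 20 larvae each over three runs. Fewer detachments with leucine would suggest protection, provided those fish swim just as much. Describe it as protection under heat challenge, because warming stresses proteins as well as increasing activity.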